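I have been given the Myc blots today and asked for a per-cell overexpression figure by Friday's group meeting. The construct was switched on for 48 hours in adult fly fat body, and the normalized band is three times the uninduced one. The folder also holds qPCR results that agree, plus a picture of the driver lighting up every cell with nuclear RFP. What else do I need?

I need to see Myc itself. The RFP picture maps driver activity, and Myc could still accumulate in just a few cells without either bulk assay showing the difference. I'll immunostain matched induced and uninduced tissue, count all nuclei with Hoechst, and find the fraction f above a control-based threshold. If everything shifts together, threefold stands. Otherwise, assuming similar cells and unchanged negatives, responders average 1 + (3 − 1)/f, which would be elevenfold if a fifth responded. I don't know whether this construct is patchy, and the stain will tell me.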